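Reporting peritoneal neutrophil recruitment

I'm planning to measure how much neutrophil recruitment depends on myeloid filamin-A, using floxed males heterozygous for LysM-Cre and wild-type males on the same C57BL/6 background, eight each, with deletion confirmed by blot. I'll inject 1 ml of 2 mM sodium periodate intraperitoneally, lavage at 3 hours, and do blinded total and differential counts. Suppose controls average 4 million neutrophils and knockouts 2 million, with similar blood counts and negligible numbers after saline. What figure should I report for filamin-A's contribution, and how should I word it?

The calculation compares recruited cells in the two groups. With negligible numbers after saline, no meaningful baseline subtraction is needed, and the reduction is (4 − 2)/4, or 50%. Similar blood counts argue against a shortage of circulating neutrophils as the cause.

One possible concern is that only the knockouts carry LysM-Cre, which replaces one copy of the lysozyme M gene and expresses the recombinase. To explain this result, that allele alone would have to halve acute recruitment. Heterozygotes retain a working lysozyme copy and generally mount normal acute neutrophil responses, so an effect of that size is unlikely. Cre-only controls would formally exclude it, but their absence does not overturn the interpretation.

A second consideration is what the deletion covers. Filamin-A is X-linked, so males have only one floxed copy to remove, and the blot confirms protein loss. Any residual protein would tend to make the result understate the effect of complete loss. LysM-Cre also acts in macrophages, including resident peritoneal cells that help initiate recruitment. This would matter for a claim about the neutrophil's own migration machinery, but the question concerns myeloid filamin-A, which includes both cell types.

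The figure to report is a 50% reduction, with its confidence interval calculated from the individual mice. Suitable wording would be: “Myeloid deletion of filamin-A reduced peritoneal neutrophil recruitment by approximately 50% at 3 hours after sodium periodate injection (2 × 10⁶ versus 4 × 10⁶ cells in wild-type controls; eight males per group), with similar circulating neutrophil counts.” It is fair to add that about half of the response at this time point depends on myeloid filamin-A, while leaving open whether the missing recruitment is prevented or delayed.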